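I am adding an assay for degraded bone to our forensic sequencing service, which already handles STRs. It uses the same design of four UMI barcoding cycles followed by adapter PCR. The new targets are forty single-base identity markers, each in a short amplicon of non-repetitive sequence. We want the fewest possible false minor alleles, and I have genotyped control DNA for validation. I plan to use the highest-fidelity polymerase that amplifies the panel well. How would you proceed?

Picking the highest-fidelity enzyme is standard, and it falls short when the troublesome error is slippage. In your STR work, apparently similar proofreading enzymes can differ about twofold in stutter, and a difference introduced during barcoding persists after consensus. Your new amplicons are non-repetitive, though. The polymerase errors that create false alleles here are substitutions, which fidelity does predict, so your plan is right.

Use your chosen enzyme in its own buffer and amplify the control DNA at realistic input, with the low primer and enzyme concentrations of the actual barcoding reaction. Include blanks. Confirm that enough reads are on target and that all forty markers yield enough UMI families.

Next, call consensus from families of three or more reads. For each marker, divide consensus reads with an unexpected base by total consensus reads, and set your threshold above that background. Include degraded material of known genotype, since template damage can add errors of its own. There is no need to screen enzymes for stutter or to favour whichever performs best on your STRs.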